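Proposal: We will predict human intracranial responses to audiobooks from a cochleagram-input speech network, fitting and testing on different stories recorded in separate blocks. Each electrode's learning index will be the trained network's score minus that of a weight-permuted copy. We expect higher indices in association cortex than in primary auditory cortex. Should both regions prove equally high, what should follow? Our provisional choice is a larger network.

Review: Leakage between neighbouring time points is the obvious worry with uniformly high indices, but separate stories and blocks deal with that. My concern is that the index takes a disrupted model as its zero. Disruption can remove signal that was available before any learning, probably because weights enlarged by training saturate units when rearranged.

Here, primary electrodes that simply follow the acoustics could earn high indices because the permuted copy transmits the cochleagram badly. A real regional difference could be hidden, and a larger network might hide it too. Direct evidence is thin and concerns monkey spiking, so this needs checking in your recordings.

Define zero using the present architecture at its default initialization, over several seeds, with unchanged preprocessing and no learned weights or normalization statistics. For each region, also fit the cochleagram itself, using the same regression and lags. A sound control's early layers should score near that fit. If the fresh networks do and the permuted copy falls well below, the original indices were inflated. Recompute them against the fresh networks before changing model size.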